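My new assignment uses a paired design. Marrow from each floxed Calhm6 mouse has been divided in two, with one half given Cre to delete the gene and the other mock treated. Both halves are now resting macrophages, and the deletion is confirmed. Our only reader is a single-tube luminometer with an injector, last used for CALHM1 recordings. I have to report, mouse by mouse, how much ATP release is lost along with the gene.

The injector makes it tempting to add EDTA and watch for a burst. That suits CALHM1, but a short spell without calcium draws no detectable ATP through CALHM6, however good the expression looks. The protein is mostly internal and probably has to be recruited to the surface. I could get two matching traces and wrongly decide that deletion changes nothing.

So the release has to happen in the incubator, over hours of activation, and the luminometer will only read the endpoint.

First I will plate each half at about 150,000 cells per well in 48-well plates, counting carefully because contacts between cells may matter. They will stay in chelator-free DMEM, with its normal magnesium and roughly 1.8 mM calcium.

Each mouse needs four conditions. Mock and deleted cells will each get either 1 mM ARL 67156 alone or that inhibitor together with 50 µg/ml poly(I:C) and 100 ng/ml LPS. The inhibitor belongs there from the first minute, since extracellular enzymes would otherwise consume ATP as it trickles out. Then the plates sit for three hours at 37°C. That medium is my sample, so nobody must rinse or replace it.

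Afterwards I will transfer supernatants to tubes, inject luciferase reagent, and calibrate with nanomolar ATP in identical medium. For each animal, my answer is (stimulated mock − unstimulated mock) − (stimulated deleted − unstimulated deleted).

I may be looking for only ten nanomolar or so, depending on volume and cell count. LDH measurements will help rule out slight lysis, and an ATP spike carried through the incubation will reveal losses, especially from serum.

Support for these conditions is thin and they may not be optimal, so I will try several collection times first. I can claim CALHM6 dependence at most. The route ATP takes, the opening trigger and any need for calcium will remain unsettled.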